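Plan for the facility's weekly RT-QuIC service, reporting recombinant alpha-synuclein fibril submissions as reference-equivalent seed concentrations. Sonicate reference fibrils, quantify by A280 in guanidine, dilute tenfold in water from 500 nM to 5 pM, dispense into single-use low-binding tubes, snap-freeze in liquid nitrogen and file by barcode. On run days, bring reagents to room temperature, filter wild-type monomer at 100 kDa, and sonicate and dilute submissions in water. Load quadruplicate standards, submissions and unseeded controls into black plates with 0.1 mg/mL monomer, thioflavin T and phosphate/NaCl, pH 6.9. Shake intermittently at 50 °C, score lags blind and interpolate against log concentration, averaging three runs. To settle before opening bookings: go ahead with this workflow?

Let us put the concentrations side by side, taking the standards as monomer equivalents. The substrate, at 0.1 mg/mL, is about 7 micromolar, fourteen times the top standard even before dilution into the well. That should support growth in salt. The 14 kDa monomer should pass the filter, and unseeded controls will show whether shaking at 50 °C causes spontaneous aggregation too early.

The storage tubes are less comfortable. The standards are frozen after dilution in water, whereas submissions are diluted on the day. What tells us that the two remain comparable? A280 measures mass before freezing, but lag depends on active fibril ends. With only about seven picograms in 100 microliters at 5 pM, we might expect losses to weaken the standards, although breakage could add ends without adding mass.

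The numbers cannot settle this, and the answer comes from a limited set of measurements. Even one liquid-nitrogen freeze and thaw of fibrils already diluted in water can markedly shorten lags, with the weakest dilutions gaining most. The cause is not established, and it may not hold for every fibril preparation. If it holds for ours, the standards will run early and fresh submissions will be reported too low. The slope will change as well, and neither single-use tubes nor averaging three runs will remove a bias that every aliquot shares.

We should store the reference as concentrated single-use aliquots and dilute it in water on each run day, just as we do the submissions. Before taking bookings, we should also put fresh and once-frozen series on the same plate, from 500 nM to 5 pM, to see how far our fibrils shift.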